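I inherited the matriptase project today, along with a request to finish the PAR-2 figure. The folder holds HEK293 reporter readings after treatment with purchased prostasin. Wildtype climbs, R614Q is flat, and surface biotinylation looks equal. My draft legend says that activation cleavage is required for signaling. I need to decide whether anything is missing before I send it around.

Soluble prostasin can leave a functional matriptase zymogen silent while stimulating wildtype perfectly well. My legend was therefore wrong to infer a cleavage requirement. The zymogen probably needs its partner in the same membrane, though that is unproven.

I'll drop the purchased protein and cotransfect 100 ng of full-length, active, anchored prostasin plasmid per well of a 24-well plate, keeping HAI-1 constant. I'll divide firefly/Renilla by the matching no-matriptase value. R614Q should then signal about like wildtype, and stay flat with inactive S238A prostasin. The figure waits for that plate.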